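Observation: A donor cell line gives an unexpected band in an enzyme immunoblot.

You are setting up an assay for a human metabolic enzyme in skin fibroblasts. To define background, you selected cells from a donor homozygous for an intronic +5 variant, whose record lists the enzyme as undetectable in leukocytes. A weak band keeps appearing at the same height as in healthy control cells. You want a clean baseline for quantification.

Most people would dilute the antibody until the band vanished, but that could erase real signal. A partly working splice site may supply enzyme in fibroblasts despite a negative leukocyte result, so assume that some remains.

Keep your conditions, and run donor, healthy and validated deletion fibroblasts together. If the deletion alone is empty, the donor cells retain protein, although it may be inactive. Set background from the deletion, then express the donor's loading-corrected signal as a fraction of the healthy value. Pursue cross-reactivity if the deletion also shows the band.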